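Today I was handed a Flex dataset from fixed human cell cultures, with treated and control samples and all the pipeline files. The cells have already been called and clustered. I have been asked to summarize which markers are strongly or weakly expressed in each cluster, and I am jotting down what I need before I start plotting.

Before I call any marker weak, I need to know how many of its probes work. A total can hide hundredfold differences, with one probe doing nearly everything. So I'll get per-probe means from the raw probe matrix, using real cells from both conditions and keeping zeros. I'll try removing anything below 0.2 times its gene's best, then divide each cell's remaining gene counts by the number of probes kept and normalize. I can't assume this improves accuracy, so I'll plot default sums alongside and flag markers whose interpretation changes.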